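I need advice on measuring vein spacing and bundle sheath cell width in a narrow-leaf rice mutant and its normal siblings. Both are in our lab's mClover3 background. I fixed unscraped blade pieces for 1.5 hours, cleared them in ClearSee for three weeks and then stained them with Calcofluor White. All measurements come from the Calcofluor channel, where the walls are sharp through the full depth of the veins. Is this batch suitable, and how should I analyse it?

Use this batch and measure the wall outlines in the ordinary way. Your signal comes from a dye applied after clearing, so the result does not depend on preserving a fluorescent protein.

A short fixation would matter if you were counting mClover3 cells. In rice blades, that protein can fade in ClearSee unless the surface is scraped first and the tissue is fixed for three hours under cycled vacuum. The requirement is specific to each protein: mTurquoise2, mKOκ and tdTomato manage with 1.5 hours, while mNeonGreen is not adequately rescued by scraping or by fixing overnight. Any mClover3 lost from your pieces has no bearing on where the stained walls lie, so there is no reason to harvest again.

Check the image scale, and choose equivalent positions along leaves of the same stage. Measure from the centre of each vein to the centre of its neighbour, at right angles to the leaf axis, and take each cell's width in the plane where it is widest. Work blind to genotype, average within each plant, and compare the groups using plants as replicates.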